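Picture a Toxoplasma parasite gliding through gel. Give one of its kinases a fluorescent degradation tag, and fewer parasites move before you even trigger degradation, probably because of the bulk. Removing the kinase then makes no further difference, and you wrongly call it dispensable.

Now picture a frog egg making an algal pump that responds to light. Attach a fluorescent protein to the pump's tail and its current can vanish, possibly through obstruction or poor delivery to the surface. In each case, the tool for observing a protein has changed its behaviour.

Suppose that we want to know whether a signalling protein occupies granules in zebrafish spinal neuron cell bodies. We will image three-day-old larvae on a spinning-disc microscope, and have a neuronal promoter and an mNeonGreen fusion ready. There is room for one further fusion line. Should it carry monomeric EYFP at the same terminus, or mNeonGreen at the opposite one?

Once again, a decorated protein is standing in for the natural one. Our first two attachments took a function away, but an attachment can also add stickiness. That would give us granules which the native protein never enters.

Moving the tag is a sensible test for obstruction. It is a poor test for a tag that clusters unaided, and we know of one. In some C. elegans neuronal cell bodies, mNeonGreen alone forms largely immobile foci, probably aggregates, despite being monomeric in vitro. They are prominent when it is overexpressed and remain weakly at single copy. Monomeric EYFP stays diffuse. For fish, this is only grounds for suspicion.

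So choose EYFP, confirm that it carries A206K, and compare the fusions at similar, near-native levels. Also express each tag alone, matching promoter, level, neurons and age. Real granules should appear with both fusions, be absent with the free tags, and agree with antibody staining.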